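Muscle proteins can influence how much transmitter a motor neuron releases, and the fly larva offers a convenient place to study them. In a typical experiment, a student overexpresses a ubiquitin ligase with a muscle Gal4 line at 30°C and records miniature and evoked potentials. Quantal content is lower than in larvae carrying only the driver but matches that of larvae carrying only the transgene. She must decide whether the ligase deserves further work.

It does, because the driver control is the proper baseline. Warm rearing with a muscle driver can make quanta about a third smaller, prompting roughly fifty percent more release. Removing that compensation returns quantal content to the driverless value, so demanding a difference from both controls hides real effects. Evidence for this offset is limited, and she should measure it against wild type reared alongside. She should then repeat the cross at 25°C and confirm expression, since heat combined with weakened receptors can itself make compensation fail.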